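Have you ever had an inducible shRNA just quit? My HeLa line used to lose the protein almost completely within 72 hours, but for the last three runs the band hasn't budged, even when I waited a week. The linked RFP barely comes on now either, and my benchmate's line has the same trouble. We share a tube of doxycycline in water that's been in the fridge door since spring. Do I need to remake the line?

You probably don't need to remake it. Two lines losing induction while sharing one old tube points to degraded doxycycline, which doesn't keep for months in water in the fridge. The weak RFP fits, since it shows that the cassette is barely switching on.

1. Make fresh doxycycline hyclate at 1 to 10 mg/ml in water, filter sterilize it and freeze single-use aliquots at -20°C, protected from light.
2. Treat both lines with no drug, old stock or fresh stock at your usual dose, typically 0.1 to 1 µg/ml. Replenish every 48 hours.
3. Check RFP at 24 to 48 hours and blot at 72. If only the fresh stock works, discard the old tube and carry on.

If fresh drug also fails, the next suspect is silencing or overgrowth by poorly expressing cells, especially after long culture without selection. Thaw an early vial, put it under selection and test again. If you have no early stocks, reselect, induce briefly and sort the brightest RFP cells, then expand them without doxycycline. I'd only remake the line if that fails too.

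Treat the last three runs as failed inductions, so any missing phenotype in them says nothing about your target.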